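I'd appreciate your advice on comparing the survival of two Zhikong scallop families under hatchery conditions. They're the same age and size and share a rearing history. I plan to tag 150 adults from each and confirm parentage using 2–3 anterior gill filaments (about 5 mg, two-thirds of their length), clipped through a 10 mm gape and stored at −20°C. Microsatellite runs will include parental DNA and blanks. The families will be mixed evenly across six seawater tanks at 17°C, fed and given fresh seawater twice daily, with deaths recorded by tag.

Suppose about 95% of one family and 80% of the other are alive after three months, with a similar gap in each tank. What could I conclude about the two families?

My first thought is whether the biopsy could kill enough animals to matter. Five milligrams is under 1% of gills weighing very roughly a gram or more, and 10 mm is around an adult's natural gape. The gap to explain is about 30 deaths against 7 or 8. Clipping would have to kill an extra 15% of one family while sparing the other, which seems very unlikely for so small a wound. Injury deaths should also cluster in the first week or two, which the tag records would reveal.

Next I wonder about oxygen between water changes. Fifty adults using roughly 1 mg an hour each need about 600 mg in twelve hours, against about 8 mg per litre available, so small tanks would need aeration. But 17°C suits this species, both families share the water, and 95% survival in one argues against serious depletion.

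I would conclude that the first family survives better as adults under these hatchery conditions, by about 15 percentage points (roughly 8 to 22 at 95% confidence), consistently across tanks. Shared rearing makes an inherited contribution plausible, although two families cannot give a heritability or separate out maternal effects, and the ranking might differ at sea.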